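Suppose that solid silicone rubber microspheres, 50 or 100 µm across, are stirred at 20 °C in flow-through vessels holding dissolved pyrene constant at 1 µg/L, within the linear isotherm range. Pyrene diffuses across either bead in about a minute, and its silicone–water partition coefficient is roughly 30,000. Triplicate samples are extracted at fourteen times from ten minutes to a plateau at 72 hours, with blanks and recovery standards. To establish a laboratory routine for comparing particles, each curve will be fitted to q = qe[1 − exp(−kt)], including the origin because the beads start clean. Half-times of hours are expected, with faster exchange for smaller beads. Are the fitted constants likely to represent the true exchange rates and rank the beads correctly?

Each extraction gives the total pyrene in the beads, so the fitted constant will describe whichever step limits its arrival. Diffusion inside takes a minute, which makes half-times of hours look odd at first. But each bead has to collect the pyrene from 30,000 times its own volume of water, and all of that must cross the surrounding boundary layer.

Let's see whether that gives hours. For a sphere in still water, k is 3D/(Ka²), where D is the aqueous diffusivity, K the partition coefficient and a the radius. Taking D as about 7 × 10⁻¹⁰ m²/s gives half-times near 1.7 hours for the 50 µm beads and 7 hours for the 100 µm beads. Stirring should shorten both and may narrow the fourfold gap, but the smaller beads should stay faster.

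Is a single exponential the right shape, then? Diffusion within a sphere would give a steep early rise that this equation fits badly. Here, though, the interior mixes about a hundred times faster than it fills, or more, so it stays nearly uniform. With a linear isotherm and a constant water concentration, the flux is proportional to the remaining distance from equilibrium, which gives exactly the proposed equation. The flow-through supply also removes depletion, which would otherwise inflate k.

Could forcing the origin hide an initial jump? Pyrene in adhering water would be counted as uptake, but by ten minutes even the larger beads should hold the equivalent of about 500 bead volumes of water, so a wet film is negligible. Solid rubber has no pore network to provide a large, fast surface pool, and blanks and recovery standards cover contamination and extraction losses. The origin is a real point.

The sampling window also works. Ten minutes is early on both curves, and 72 hours is about ten half-times for the slower beads even without stirring, so qe and k should be separately well determined.

I would expect the constants to represent the true bead–water exchange rates under your stirring conditions and to rank the beads correctly. Go ahead as planned.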